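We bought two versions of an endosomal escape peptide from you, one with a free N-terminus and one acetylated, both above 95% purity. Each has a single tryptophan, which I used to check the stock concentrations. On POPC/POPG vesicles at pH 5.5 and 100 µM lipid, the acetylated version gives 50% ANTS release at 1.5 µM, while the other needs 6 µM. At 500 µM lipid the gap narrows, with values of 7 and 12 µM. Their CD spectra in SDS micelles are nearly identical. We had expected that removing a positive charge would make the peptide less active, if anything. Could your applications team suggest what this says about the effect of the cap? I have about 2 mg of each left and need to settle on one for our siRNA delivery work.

The cap may improve membrane binding. Extrapolating your half-release concentrations against lipid gives similar slopes, about one peptide per 70 lipids, but intercepts of roughly 0.1 µM (acetylated) and 4.5 µM (uncapped). Two points make this approximate, and these are only apparent bound and free amounts: leakage also reflects steps after binding and may overstate affinity.

To check, record tryptophan spectra with dye-free vesicles at your assay pH and concentrations. Subtract blanks and fit free and bound bands, using peptide in buffer to calibrate the free one. Similar bound amounts at half-release would mean both are equally disruptive once bound.

Acetylation can favour binding by stabilising the helix and removing a charge that resists insertion. SDS promotes helicity and can hide that difference.

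We'd provisionally choose the acetylated version, which also resists aminopeptidases. First, compare leakage at pH 7.4 and 5.5, then knockdown and viability with your siRNA at about 0.5 to 10 µM peptide, including a scrambled siRNA control. A few hundred micrograms each should suffice. Prefer the uncapped version if the cap brings substantial neutral pH leakage or toxicity.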